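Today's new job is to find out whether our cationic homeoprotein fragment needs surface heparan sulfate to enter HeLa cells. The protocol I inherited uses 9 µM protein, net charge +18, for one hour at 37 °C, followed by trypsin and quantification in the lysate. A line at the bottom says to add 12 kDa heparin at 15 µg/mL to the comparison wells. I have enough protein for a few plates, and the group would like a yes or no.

Before trusting heparin to block anything, I need to count molecules. If protein outnumbers the sites on long chains, it can be gathered into micrometre-sized clumps, and uptake may climb severalfold. Trypsin would not remove that signal, because the protein would be inside. I could end up answering no for the wrong reason.

First comes R, the molar ratio of protein to chains. The protocol gives 15/12 = 1.25 µM chains, so R is 7.2.

Next I need n, the proteins bound per chain. Calorimetry would be best, but chain charge over protein charge gives a rough 55/18, or three.

R exceeds n, so the inherited dose could push uptake either way. Low-dose behaviour varies between labs, and the reason is unsettled. The most useful thing I can do is titrate across n, which falls at 36 µg/mL. A proper competition control starts at R = n/3, or 108 µg/mL. I will use 0, 5, 15, 36, 70, 110 and 220 µg/mL, locate any crossover, and only then decide on replicates.

Alongside that, I will run dynamic light scattering on protein alone and with 15 and 220 µg/mL. The mixtures must reach the cells unspun and unfiltered, or I could discard the very particles that matter.

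Any dose that enhances uptake gets repeated at 4 °C. Cold stops endocytosis while allowing direct translocation, which seems to need anchored heparan sulfate, so heparin should now inhibit. The reference must be protein alone at 4 °C, as chilling may itself cost about half the signal.

I will also try a 20-residue heparin fragment, which should give neither clumps nor a boost.

If a rise comes with particles, reverses in the cold and is lost with short chains, I will call it probable aggregate endocytosis. The mechanism rests on limited evidence, and a lysate cannot show cytosolic delivery. My yes or no will rest on the high doses together with heparinase-treated cells.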